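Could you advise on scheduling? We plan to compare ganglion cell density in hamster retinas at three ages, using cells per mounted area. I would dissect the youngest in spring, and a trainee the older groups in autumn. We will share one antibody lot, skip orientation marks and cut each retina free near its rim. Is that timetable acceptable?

Your timetable lets the amount discarded vary with the group. Selective losses during preparation can pass for biology: wound fluid seems to contain fewer kinds of peptide after filtering in plain urea, probably because some cling to retained protein or the filter.

Your discarded rim is poor in ganglion cells. If the trainee cuts further in, older retinas will read too dense, concealing a decline. That is a suspicion for hamsters, so compare mount areas and margins between dissectors.

Give both people all ages, interleaved if possible. Since any variation in peripheral loss still shifts densities and totals, postpone analysis until every mount is imaged. Then measure one density per animal within the widest disc-centred circle that every retina contains.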